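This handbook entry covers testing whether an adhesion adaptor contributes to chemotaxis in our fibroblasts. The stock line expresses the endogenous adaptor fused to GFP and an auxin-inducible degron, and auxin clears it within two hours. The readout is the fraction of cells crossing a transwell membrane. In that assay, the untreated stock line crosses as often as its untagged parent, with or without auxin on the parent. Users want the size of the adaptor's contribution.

1. Keep the existing line. A fluorescent tag hides a depletion effect when it has already impaired the untreated cells, which would call for a minimal degron with a short epitope. This line matches its parent in the same transwell assay, so that concern does not apply.
2. Run vehicle and auxin wells together in at least three biological replicates to capture variation between cultures.
3. Confirm depletion, so that any null result is interpretable.
4. Report 1 − I/V, where I and V are the fractions crossing with auxin and vehicle. Vehicle is a sound baseline here.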